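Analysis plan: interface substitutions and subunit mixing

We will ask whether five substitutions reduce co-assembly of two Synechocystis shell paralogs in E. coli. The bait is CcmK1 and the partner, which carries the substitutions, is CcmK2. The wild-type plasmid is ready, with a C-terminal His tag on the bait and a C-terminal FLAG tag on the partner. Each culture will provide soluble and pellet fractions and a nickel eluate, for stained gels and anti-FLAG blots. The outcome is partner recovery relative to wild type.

The first choice for most workers would be to keep both C-terminal tags and compare each mutant with wild type, and that is the right choice here. Such a design misleads when a tag compromises the bait or leaves too little partner signal. This happens with Synechocystis CcmK3 and CcmK4, where C-terminally tagged CcmK4 seems to be proteolysed and His belongs on its N-terminus instead. An untested pair would need its tag positions screened. Our proteins, however, are Synechocystis CcmK1 and CcmK2, whose association is readily detected with both tags at the C-termini. We will use the existing plasmid as the parent.

1. We will introduce the five substitutions, leaving the tags and expression signals unchanged.
2. We will grow wild type and mutants in parallel at 37°C and induce them with 0.2 mM IPTG for three to four hours.
3. Each batch will include His-tagged with FLAG-tagged CcmK1 as the positive control, and FLAG-tagged CcmK2 alone to reveal background binding to the resin.
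4. We will process equal amounts of cells and load equal fractions of each eluate, with wild type on every blot and exposures below saturation.
5. We will assess bait recovery before reading the FLAG signal. A mutant partner that aggregates can reduce recovery of the bait, so eluates lacking CcmK1 will be recorded as uninterpretable.
6. We will examine the soluble and pellet fractions to distinguish poor expression or insolubility from reduced association.
7. We will score each mutant as similar to wild type, reduced or undetectable, and repeat the comparison with independent cultures.

A substitution will count as impairing association when its FLAG band is reproducibly weaker despite comparable bait recovery and comparable soluble partner. Any claim that both proteins occupy one hexamer will require native mass spectrometry, with isolation of that species and dissociation into monomers. Our conclusions will concern association in E. coli, since co-purification does not demonstrate incorporation into native shells.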